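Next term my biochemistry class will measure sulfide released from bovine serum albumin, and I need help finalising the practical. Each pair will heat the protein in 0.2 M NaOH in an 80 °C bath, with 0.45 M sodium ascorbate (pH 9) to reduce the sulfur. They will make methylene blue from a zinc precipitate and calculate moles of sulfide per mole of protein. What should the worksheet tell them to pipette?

Proteins that contain cysteine release sulfide in hot alkali with no reducing agent added. Your students therefore don't need ascorbate, and in the mixture you describe it would take away much of the blue they are trying to measure. That loss is established, even though its explanation isn't.

Have each pair start with 0.5 mg of albumin in 50 µL. They should add 100 µL of 0.4 M trisodium phosphate in place of NaOH, giving similar recovery and better agreement between tubes. Follow this with 50 µL of 0.5 M SDS, a reasonable if unproven safeguard against precipitated protein.

Put the next instruction in bold: add 15 µL of 10% zinc acetate before heating. Anyone who leaves it until afterwards will keep only about a fifth of the signal.

After 45 minutes capped at 95 °C, they can cool the tubes, pellet and wash the precipitate, and develop the dye alongside standards. Head the results column "alkali-labile sulfur", and strike ascorbate from the preparation sheet.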